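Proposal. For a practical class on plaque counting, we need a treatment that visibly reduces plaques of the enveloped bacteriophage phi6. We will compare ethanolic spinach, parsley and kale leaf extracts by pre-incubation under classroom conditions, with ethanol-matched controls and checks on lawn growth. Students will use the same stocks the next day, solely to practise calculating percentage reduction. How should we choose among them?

Review. Ethanol could itself damage the phage, but the matched controls allow for that. Comparing crude mixtures does leave open whether one ubiquitous minor constituent is doing all the work. In leaf extracts, traces of pheophorbide A can do so against enveloped viruses, even without light during incubation. Findings conflict, so anyone seeking new antivirals should measure it, test it pure in their assay, and pursue activity beyond its predicted share.

That error, however, requires a claim about what causes the activity. Your class needs only fewer plaques, and a reduction caused by pigment serves perfectly well. Choose the extract giving the clearest reproducible reduction while leaving healthy lawns and countable plates.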